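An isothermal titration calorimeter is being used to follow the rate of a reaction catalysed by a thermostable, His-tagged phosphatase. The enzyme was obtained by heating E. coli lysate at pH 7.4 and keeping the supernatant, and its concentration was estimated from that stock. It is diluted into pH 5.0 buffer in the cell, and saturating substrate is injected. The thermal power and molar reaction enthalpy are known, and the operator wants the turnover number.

Power equals ΔH × V × kcat × f × E, where V is cell volume, E is nominal enzyme concentration and f is the fraction remaining dissolved and active. Dividing by ΔH × V × E therefore gives f × kcat. Heat survival at neutral pH does not fix f near one, because acidification may precipitate most of the enzyme. Evidence beyond one reductase is lacking, so spin a mock assay and compare pellet and supernatant on a gel. If enzyme pellets, protect f by using unheated metal-affinity purification, eluting at pH 7.4 and acidifying at loading, then recheck.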